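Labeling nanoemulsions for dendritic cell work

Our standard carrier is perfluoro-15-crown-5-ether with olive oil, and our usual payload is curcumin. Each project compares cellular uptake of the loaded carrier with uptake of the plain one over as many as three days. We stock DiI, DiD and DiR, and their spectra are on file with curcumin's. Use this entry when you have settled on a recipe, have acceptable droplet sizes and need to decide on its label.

Begin with DiR, and approve it only after a side-by-side brightness test. Expect curcumin to make DiD emulsions dimmer, even though DiD is excited over 200 nm from curcumin's absorption peak. Spectra cannot predict what happens between molecules concentrated in one thin oil layer. Steps 1 to 4 matter most, since unnoticed dimming reads as poor uptake.

1. Make each candidate emulsion both with and without curcumin, holding oil, cosolvent and processing constant. DiD gets brighter with more oil, so a mismatch could hide or mimic the drug's effect.

2. Resuspend so that sampling is even. Plate triplicates neat and at 1:2, 1:4, 1:8 and 1:16 in water. Keep one gain for each pair so that readings are comparable. Set 549/565 nm for DiI, 644/665 nm for DiD or 750/780 nm for DiR.

3. Record R = (loaded − blank)/(plain − blank) for each dilution. Never approve a dye on linearity, because dilution leaves drug and dye together inside the droplets.

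4. Approve the dye when R differs from 1 by no more than independent batches vary. Failing that, calibrate the two formulations individually, because equal signals no longer mean equal amounts.

5. Warm samples to 37 °C for 72 hours, since a compatible dye may still fade. From same-day readings, calculate percent loss as 100 × (1 − warmed/refrigerated). DiD and DiR both fade, and substituting medium-chain triglyceride for olive oil only partly protects DiR. DiI tolerates warmth, but its compatibility with curcumin is unknown.

6. Compare the top layer's droplet size and fluorine NMR signal before and after resuspension to detect settling. At 30% w/v, perfluorooctyl bromide and perfluorodecalin can settle fully within about three weeks. Settling tends to accompany fading, but is not known to cause it.

Repeat the paired test after any change in composition. The preference for DiR has a narrow evidence base and may fail with other drugs or carriers, or within cells.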